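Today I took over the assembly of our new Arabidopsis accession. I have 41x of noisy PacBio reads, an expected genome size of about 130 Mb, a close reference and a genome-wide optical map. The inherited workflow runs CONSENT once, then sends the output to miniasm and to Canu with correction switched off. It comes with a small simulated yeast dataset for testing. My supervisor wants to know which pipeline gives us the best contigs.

The Canu branch needs changing first: it must start from raw reads and correct them itself. With CONSENT doing that job, I could get a tenth to a thirtieth of the NGA50 and only about two-thirds of the genome, however well miniasm does with the same file. I would then blame the assembler for a bad pairing. Perhaps leftover errors trip Canu's filters, but that is only a guess.

Miniasm needs two branches, because correcting beforehand can break up its contigs too. One gets CONSENT reads, and the other gets raw reads with polishing afterward. I must measure base accuracy, since miniasm alone carries read errors into its contigs.

Passing the yeast test will only show that the software runs. Small genomes can conceal the failure and simulations can favor Canu, so I will rank the finished pipelines on our own reads. The evidence for all this is slim, and miniasm could still win.

For each assembly I will list NGA50, misassemblies, total length and length in contigs above 50 kb. If the last two fall far below 130 Mb, I have a collapse. Any old Canu run that collapsed on corrected reads gets redone from raw reads before I touch a parameter.

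The map comes last, applied to the miniasm draft from corrected reads:

1. I will digest the contigs computationally and align them to the map, retaining weak placements too. Reads alone carry too few cut sites.
2. I will number the map fragments consecutively, with chromosomes kept apart.
3. Each read will take the fragment labels covered by its best contig alignment, or none if that contig is unplaced.
4. I will renumber within each chromosome so that unused labels leave no gaps.
5. Kermit will reassemble, dropping overlaps between reads without shared or neighboring labels. Propagation stays off because it can cost assembly length.

I expect a small improvement at best, and our map has errors, so the guided assembly must beat the unguided one before I keep it.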